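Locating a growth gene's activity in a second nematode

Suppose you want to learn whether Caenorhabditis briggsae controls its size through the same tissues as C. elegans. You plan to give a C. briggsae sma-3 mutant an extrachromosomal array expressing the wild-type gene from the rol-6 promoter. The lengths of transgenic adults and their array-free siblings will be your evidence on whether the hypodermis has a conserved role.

Build an elt-3-driven version first, and confirm its hypodermal expression in this species. In C. elegans, elt-3p::gfp::sma-3 partly restores length, whereas rol-6p::sma-3 can fail alone despite improving rescue alongside pharyngeal constructs. Watch for the same behavior in C. briggsae, where it could masquerade as evolutionary divergence.

Outcomes vary among laboratories even in C. elegans, so compare rol-6, elt-3 and native promoters using an identical cassette, dose and marker. Measure several healthy lines against siblings once the mutants have had time to mature. If the native control fails, repair the construct or array.

Why should a working hypodermal promoter fail? Collagen promoters cycle with the molts and might deliver too little SMA-3 when growth needs it. Alternatively, some arrays might just express weakly. The cause is unsettled, and the comparison will not reveal it, but your next step is the same either way.

Retain rol-6 if it rescues, and otherwise use elt-3. If both fail, test myo-2 and marg-1 constructs with and without the rol-6 construct before ruling out the hypodermis.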